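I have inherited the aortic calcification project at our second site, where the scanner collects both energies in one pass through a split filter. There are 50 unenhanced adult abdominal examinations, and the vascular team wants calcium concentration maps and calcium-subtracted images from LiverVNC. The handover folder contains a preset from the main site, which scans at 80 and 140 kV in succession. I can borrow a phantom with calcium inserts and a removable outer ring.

A dual-energy ratio can drop with increasing size under a split filter, although it can climb in sequential 80/140 kV scans. I therefore cannot borrow the main site's ratio, or even the direction of its bias.

LiverVNC's size correction follows iodine, which shifts more than calcium. In their abdomens, I would expect leftover calcium and readings about 20% low. My ratio starts near one, and the correction apparently pushes it nearer or past. Since recovery is approximately (R_true − 1)/(R_effective − 1), my plaques could saturate at either extreme.

I will scan the inserts in split-filter mode with and without the ring, regressing low-energy on high-energy HU to learn our trend, since evidence across scanners is lacking. Then I will untick the iodine beam-hardening correction, enter the patient-sized slope, match the basis materials to the background and calibrate enhancement against concentration per size. Size matching matters especially here, as a mismatch can cost a couple of hundred HU. Against the blank insert, rising residuals will tell me to lower the ratio, and falling ones to raise it.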